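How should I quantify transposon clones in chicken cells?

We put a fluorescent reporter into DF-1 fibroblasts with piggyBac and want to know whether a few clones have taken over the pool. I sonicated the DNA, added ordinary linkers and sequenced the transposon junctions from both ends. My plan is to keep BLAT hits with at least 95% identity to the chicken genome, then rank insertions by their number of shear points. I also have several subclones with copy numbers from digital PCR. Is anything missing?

Best answer: Every read from an insertion comes from the same flank, broken at varying distances from the transposon. If DF-1 differs enough from the reference there, your cutoff rejects nearly all those reads together. Even the dominant clone can vanish.

Align with BWA-MEM without an identity cutoff. Require the first three genomic bases to match exactly and at least 60 bases to align. Keep repeat-overlapping reads only at high mapping quality, report ambiguous hits separately, and merge positions within about seven bases.

Choose thresholds using your subclones. One with k copies should give k major sites near 1/k each. Evidence for this dropout comes from a single cell line, so that check matters in yours.

Shear points are limited too. A large clone reuses them and looks too small, even after statistical correction. Calculate each site's share of raw reads alongside its fragment share. If the leader's read share is much higher, it is probably closer to the truth, allowing for PCR bias. Next time, put unique molecular identifiers in the linker and use each site's share of those.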